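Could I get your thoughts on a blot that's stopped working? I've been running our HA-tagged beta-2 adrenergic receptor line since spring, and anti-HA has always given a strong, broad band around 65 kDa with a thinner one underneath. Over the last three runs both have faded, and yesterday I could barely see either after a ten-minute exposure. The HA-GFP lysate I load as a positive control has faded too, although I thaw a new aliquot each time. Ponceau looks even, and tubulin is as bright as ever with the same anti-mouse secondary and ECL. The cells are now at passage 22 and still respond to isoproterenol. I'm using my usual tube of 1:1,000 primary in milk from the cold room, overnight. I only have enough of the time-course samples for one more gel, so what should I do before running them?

Your reused primary has most likely gone off. Antibody diluted in milk deteriorates with storage and repeated use, and the fading HA-GFP control points to HA detection rather than your cells. Even Ponceau and bright tubulin largely clear the transfer, secondary and ECL.

Discard that tube and make a fresh 1:1,000 dilution from stock in newly prepared 5% milk in TBST. Keep the time-course samples frozen while you test it on a gel with HA-GFP, spare receptor lysate and untransfected lysate, ideally with three twofold dilutions of the receptor sample to find the linear range. For a same-day hint, dot 1 to 2 µL of HA-GFP and untransfected lysates onto nitrocellulose and probe for an hour.

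If the fresh dilution is also weak, the stock itself has probably deteriorated. Try an untouched aliquot or borrow a working anti-HA before ordering more. If you still have a recent faded membrane, reprobe it too, since that tests the antibody and may recover the experiment.

Run the time course once both receptor bands are back at your usual exposure. Prepare the samples as you always have, include HA-GFP, and keep the membrane afterward so you can reprobe it if necessary. From then on, dilute the primary fresh for any blot you plan to quantify.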